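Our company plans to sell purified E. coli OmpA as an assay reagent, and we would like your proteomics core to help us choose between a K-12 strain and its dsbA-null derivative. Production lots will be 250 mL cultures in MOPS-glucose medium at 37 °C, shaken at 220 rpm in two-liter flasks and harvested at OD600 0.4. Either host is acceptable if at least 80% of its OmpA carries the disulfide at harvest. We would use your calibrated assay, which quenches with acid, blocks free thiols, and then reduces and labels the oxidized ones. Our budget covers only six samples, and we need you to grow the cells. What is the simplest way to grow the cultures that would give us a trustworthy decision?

My first thought is to grow three small tube cultures per strain, but I need to consider whether they would give the same answer as your flasks. In the parent they probably would, because DsbA oxidizes OmpA rapidly. Without DsbA, the disulfide forms through slower background oxidation, so the fraction at harvest depends on how that rate compares with the production of new protein.

That makes the mutant potentially sensitive to oxygen supply, trace metals and growth rate. Tubes or deep wells could be less aerated than 250 mL in a two-liter flask and wrongly fail it, or slow its growth enough to wrongly pass it. The parent could look fully oxidized throughout, so I could not use it to validate the smaller format. Harvesting at OD600 0.4 limits oxygen demand, but does not guarantee equal dissolved oxygen across vessels.

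I would also avoid substituting rich broth, whose cystine and other oxidants can partly compensate for missing DsbA. The assay itself worries me less, since acid arrests thiol exchange and the method is calibrated. It can, however, only report the state of the cells when they are quenched.

Could I match aeration in smaller flasks? Probably, but showing that the match holds would consume samples, and your actual production format requires only 6 × 250 mL, or 1.5 L, of inexpensive medium.

I would therefore grow three independent cultures of each strain exactly as in production, with 250 mL of your MOPS-glucose in the same type of two-liter flask, at 37 °C and 220 rpm, to OD600 0.4. I would sample straight from the shaking culture into acid, since pelleting first could allow further oxidation. I am confident the parent will exceed 80%. I suspect the mutant will fall short, but that is uncertain enough to merit the measurement.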